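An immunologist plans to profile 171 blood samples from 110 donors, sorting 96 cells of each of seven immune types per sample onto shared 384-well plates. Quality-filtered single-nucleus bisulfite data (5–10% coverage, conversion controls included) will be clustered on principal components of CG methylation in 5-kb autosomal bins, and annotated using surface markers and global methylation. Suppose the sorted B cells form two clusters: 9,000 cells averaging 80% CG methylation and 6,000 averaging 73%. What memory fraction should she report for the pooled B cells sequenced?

The fraction depends on which cluster is memory and on whether the split reflects cell type at all. Naive B cells have highly methylated genomes. Proliferation and germinal-centre passage cause widespread loss of CG methylation, which memory cells retain. Values of 80% and 73% fit naive and memory cells, respectively, in both direction and size.

With 110 donors and many plates, donor or batch differences could conceivably create the clusters. To do so, they would have to separate thousands of cells into two groups seven percentage points apart across the genome. Global methylation within one blood cell type usually differs among donors by roughly a point or two, and genetic effects are mostly local. Incomplete bisulfite conversion would have to leave about a quarter of unmethylated cytosines unconverted to raise 73% to 80%, which the conversion controls would make obvious. A plate effect should also shift the other cell types sharing those plates. Such effects may blur the boundary but are unlikely to have produced it, and most donors should contribute to both clusters.

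Sparse coverage makes individual 5-kb bins noisy, but 5–10% coverage still samples on the order of a million or more CG sites per cell. Global means are therefore precise, and principal components pool information across many bins. The 15,000 cells also represent about 91% of the 16,416 B cells sorted, leaving little room for selective filtering to distort the proportion greatly.

She should assign the 73% cluster to memory B cells and report 6,000 out of 15,000, or 40% memory, with 60% naive. This is the methylation-defined fraction among pooled B cells passing quality control, and individual donors may differ considerably from it.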